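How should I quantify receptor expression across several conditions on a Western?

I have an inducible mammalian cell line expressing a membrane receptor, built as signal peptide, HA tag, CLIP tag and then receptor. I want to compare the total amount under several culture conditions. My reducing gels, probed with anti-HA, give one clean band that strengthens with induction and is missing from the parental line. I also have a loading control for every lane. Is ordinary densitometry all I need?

Most people would divide the HA band by the loading control and stop there. However, your controls show only that the band is receptor, and there may be much more that you cannot see. With those extracellular tags, anti-HA can fail to detect the mature, N-glycosylated form even on a denaturing gel, and that form may be most of the protein. The remaining immature band still looks specific and inducible. If its share differs between conditions, your fold changes will be wrong too.

The essential change is to probe with an anti-SNAP antiserum that cross-reacts with CLIP and count both forms.

1. Grow parental, uninduced and induced cultures, plus one with about 6 µM tunicamycin present for the whole induction to block N-glycosylation.
2. Lyse with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Spin out debris, warm in reducing sample buffer at 60–65 °C (do not boil), and run a 4–12% Bis-Tris gel.
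3. Probe with anti-SNAP/CLIP. If you hope to keep anti-HA, use it on a duplicate blot and require the same pattern.
4. Disregard bands found in parental cells. Identify the mature band as the slow one that tunicamycin replaces with a faster one. Use the anti-SNAP/CLIP blot for this, because you cannot watch a band vanish with an antibody that never saw it.
5. Subtract background, then compute total = (mature + immature) / loading control. Compute mature / (mature + immature) as well, to reveal changes in processing.
6. Confirm the trend with near-saturating radioligand binding on membranes for binding-competent receptor, or an impermeant CLIP label for surface receptor.

If you co-express anything SNAP-tagged, run each construct alone to exclude overlapping bands.

This warning rests on qualitative blots of a single construct with a single HA reagent, so step 3 tells you whether it applies. Do not count on enzymatic deglycosylation as a shortcut, since direct masking by the sugars has not been shown.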